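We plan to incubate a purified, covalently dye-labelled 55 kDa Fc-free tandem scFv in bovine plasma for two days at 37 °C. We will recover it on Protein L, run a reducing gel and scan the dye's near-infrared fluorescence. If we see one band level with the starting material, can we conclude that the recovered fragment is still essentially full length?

Best answer: Reading identity from one band is risky when a mixture contains other things of similar size, because they get counted as the expected molecule. Your workup is a familiar setting for that. Protein L eluates from bovine plasma can contain IgG, albumin–product complexes and roughly 50 kDa kappa chains. Someone purifying the fragment would remove IgG on Protein G, keep the flow-through and inspect the fractions for kappa.

For the confusion to arise, though, the other proteins must produce a signal. They would with a general protein stain, but your dye was attached before the fragment met the plasma. The bovine proteins are unlabelled and cannot supply that fluorescent band.

So yes, the recovered labelled fragment would be full length within the gel's resolution. Run the eluate directly beside your starting material and scan as planned.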